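When part of a system can produce the whole signal, a normal signal may conceal heavy losses.

After conditional deletion of a receptor, a mouse can still perform memory tasks although many hippocampal neurons have lost that receptor's currents. Possibly the unaffected neurons are enough. It takes cell-by-cell recording to measure the deletion.

In old mice, sounds emitted by the inner ear can remain nearly youthful where many outer hair cells have died. Survivors or distant cells may supply the signal, but the explanation is unsettled. Counting cells reveals the damage.

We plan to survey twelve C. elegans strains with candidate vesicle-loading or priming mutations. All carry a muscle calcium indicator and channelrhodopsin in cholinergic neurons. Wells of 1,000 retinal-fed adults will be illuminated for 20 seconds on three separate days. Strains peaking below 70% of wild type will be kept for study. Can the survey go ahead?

Selection here rests on one downstream maximum, which a depleted system might still reach.

| Case | What is lost | What looks normal |
|---|---|---|
| Brain | Receptor currents | Task performance |
| Ear | Hair cells | Emissions |
| Worm | Transmitter release | Calcium peak |

The survey could discard even severe mutants. The match is one of pattern, since worms probably compensate through muscle excitability. Their remedy also differs: loading and priming defects appear as earlier fatigue, without any need to examine individual cells.

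Drop the peak cutoff and illuminate for 120 seconds after a baseline. Subtract the blue-light offset, then normalise every trace to its own maximum. Pilot the mean over 90–120 seconds on known controls, fix the window, and keep strains that reproducibly decline further than wild type, including those with normal peaks.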